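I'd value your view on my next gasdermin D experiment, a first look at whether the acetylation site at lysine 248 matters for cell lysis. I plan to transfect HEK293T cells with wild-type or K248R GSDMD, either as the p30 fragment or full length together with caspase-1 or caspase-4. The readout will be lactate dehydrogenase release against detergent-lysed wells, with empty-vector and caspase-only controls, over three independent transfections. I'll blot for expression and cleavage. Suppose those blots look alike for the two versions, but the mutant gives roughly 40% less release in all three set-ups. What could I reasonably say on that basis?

The three set-ups share one informative feature. The p30 fragment needs no cleavage, so a deficit there, matched with both caspases and accompanied by similar blots, points to a step after processing.

The handling steps offer little alternative explanation. Transfection reagent and caspase overexpression can injure cells, but both versions receive the same treatment, and the empty-vector and caspase-only wells measure that background. Serum contributes lactate dehydrogenase equally to both, and detergent releases the enzyme regardless of which GSDMD is present. A weaker plasmid preparation could reduce killing, but a difference sufficient to cut release by 40% should generally show on unsaturated blots.

The arginine itself deserves more thought, because it might do something besides preventing acetylation, such as misplacing the protein. However, it retains the positive charge, and residue 248 lies near the start of the flexible linker, outside the main lipid-binding patches. Normal expression and cleavage also argue against gross misfolding. Unrelated mislocalisation large enough to explain the result is therefore not the likeliest reading. Moreover, reduced delivery to the membrane would still mean that this residue matters for lysis, which is the question being asked.

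The substitution also removes any other modification of that lysine, including ubiquitination, and this experiment does not measure how much wild-type protein is acetylated. That limits the mechanistic claim without weakening the comparison.

A reasonable statement would be: "In transfected HEK293T cells, K248R reduced GSDMD-dependent LDH release by about 40% without an evident change in expression or cleavage, indicating that lysine 248 contributes to efficient lysis at a step after cleavage." The residue is contributory but not essential, and the result is consistent with a role for its acetylation. Establishing that role would be the next experiment, by measuring K248 acetylation and testing whether altering it affects the wild type but not the mutant.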